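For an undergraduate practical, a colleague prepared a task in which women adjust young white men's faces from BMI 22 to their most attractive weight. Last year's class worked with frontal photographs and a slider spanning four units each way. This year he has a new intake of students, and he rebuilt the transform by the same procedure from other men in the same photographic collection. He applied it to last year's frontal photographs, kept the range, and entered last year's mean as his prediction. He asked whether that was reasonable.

His prediction is reasonable, and he can go ahead. Borrowing an earlier optimum goes wrong when the stimulus format changes. Men's faces presented as 3D models in front and half-profile views tend to be set about 1.4 BMI units heavier than frontal photographs, which can remove an apparent preference for slimming. Here both classes see frontal photographs, with the same starting weight and range, so there is no format offset to add and no need for a calibration block.

What he has changed is the group of raters and the men used to build the transform. Within similar populations, each of those tends to move the mean by only a tenth or two of a BMI unit. The evidence for that is limited, but it gives him no reason to predict a shift in either direction.

He should keep last year's mean as the expected value and run the practical as planned. Afterward he can average each student's settings, report the class mean with a confidence interval, and test it against 22, describing the outcome as a preference measured with frontal photographs.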